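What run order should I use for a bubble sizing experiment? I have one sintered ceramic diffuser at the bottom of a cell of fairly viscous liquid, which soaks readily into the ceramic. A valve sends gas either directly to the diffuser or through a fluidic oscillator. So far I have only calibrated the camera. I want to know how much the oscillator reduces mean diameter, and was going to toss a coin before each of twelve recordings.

Make all the steady recordings before that diffuser sees any oscillation. In a viscous, wetting liquid, oscillation can leave later steady bubbles roughly 25–45% smaller, probably because reverse pulses pull liquid into the pores and narrow them. Tossing a coin would shrink your controls and could hide half the difference.

Start clean and dry, and tune the oscillator with the cell isolated. Once steady bubble size settles, record over about as long as the oscillatory block will take, so you can estimate drift. Then switch, match mean flow at the outlet, let size settle and record again.

Report 1 − O/S, where S and O are the steady and oscillatory number-mean diameters. Check that S − O clearly exceeds the extrapolated drift. One fill counts as one run. To replicate, drain, clean and dry everything, then confirm that the baseline returns.

Short pauses won't help, since the change lasts half an hour or possibly until drying. The evidence is limited, so check your own system by returning to steady flow at the end, keeping those recordings separate.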